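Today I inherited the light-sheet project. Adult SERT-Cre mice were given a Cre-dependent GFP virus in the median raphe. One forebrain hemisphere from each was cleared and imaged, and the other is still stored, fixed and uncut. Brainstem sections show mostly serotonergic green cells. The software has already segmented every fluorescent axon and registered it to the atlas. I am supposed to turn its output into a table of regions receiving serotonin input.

I should section the stored hemispheres and stain every proposed target for GFP, serotonin transporter (SERT) and serotonin before filling in the table. The software sees only green, and Cre-dependent viruses, FLEX included, can turn on in non-serotonergic neurons. Imaging a whole hemisphere captures their axons just as faithfully. The brainstem counts cannot tell me where those few cells project.

I'll use the light-sheet volumes to locate fields, then examine the matching sections by confocal, with the 63×/1.4 objective and the pinhole at one Airy unit. To pass, a GFP fiber must carry either marker along its course over consecutive slices. One bright overlap might just be a neighbor crossing. My specificity column will be double-labeled length divided by all GFP axon length, separately for each region and brain.

Only verified fields go in as targets. Green-only fibers stay unconfirmed, since faint staining could explain them, as do fields I cannot find on the stored side. I have no dependable leak rate for this batch, so I'll start with sparse and surprising entries.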